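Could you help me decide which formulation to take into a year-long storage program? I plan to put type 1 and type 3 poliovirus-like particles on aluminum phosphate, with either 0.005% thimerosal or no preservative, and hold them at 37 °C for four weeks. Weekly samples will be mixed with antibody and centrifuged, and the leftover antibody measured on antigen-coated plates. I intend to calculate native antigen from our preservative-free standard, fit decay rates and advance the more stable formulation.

Only one of your arms contains thimerosal, and your standard has none. With these particles, that concentration lowers the maximum optical density (OD) and changes the slope before any heating. Since low OD is read as plentiful antigen, the preserved arm could look more potent than it is. Settle the calibration for each particle type before fitting rates.

1. Prepare antigen-free placebo and unheated samples at 100% and 50% of nominal antigen, each with and without 0.005% thimerosal. Run their dilutions with antibody on one plate.

2. Compare plateaus and slopes, and calculate recovery against references with and without preservative. A drop in placebo signal establishes assay interference. If only wells containing antigen change, investigate sample damage.

3. If there is interference, first try an unstressed 4 °C reference with exactly the preserved formulation, diluted and run beside the heated samples.

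4. Fit it to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. Hold top, bottom and slope fixed for that formulation's samples. Percent remaining is 100 × reference EC50/sample EC50.

5. Require 80–120% recovery, so that the half-strength sample reads 40–60% of the reference, and a relative standard deviation no higher than 20%. If that fails, try removing thimerosal or bringing it to the same level in every well, then recheck.

6. Give the preservative-free arm its own 4 °C reference in the same run.

Your ranking needs one more safeguard. Any damage already present in the preserved reference gets counted as 100%, including decay in the refrigerator. A formulation can therefore show a slow decline while having started with less native antigen. Comparing the two references measures that difference only after interference has been removed.

Fit decay rates once recovery passes, and choose the formulation only when you have both those rates and an interference-free comparison of the references.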